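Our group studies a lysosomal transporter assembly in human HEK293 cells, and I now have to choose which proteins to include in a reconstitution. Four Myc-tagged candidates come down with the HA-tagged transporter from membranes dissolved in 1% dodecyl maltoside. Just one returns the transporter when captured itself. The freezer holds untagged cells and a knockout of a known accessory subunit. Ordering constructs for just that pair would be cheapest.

Ordering only the pair risks rebuilding half a complex. A successful reverse pull-down adds support, but a failed one tells me nothing about membership. What matters most is whether each candidate travels with the intact assembly.

First comes native PAGE of gently solubilized crude membranes, with transporter and candidates in neighboring lanes and both tags probed. I need a crisp transporter band, and if the assembly disintegrates on these gels, I need another method. Each antibody also gets a lane of untagged cells, because anti-HA by itself can give a convincing high-mass band.

Our 1% detergent deserves particular attention. It could dislodge one subunit and leave a tidy band containing the others. I'll blot transporter and candidates across dilutions from 1% to below 0.08%. Until that is done, an absent band justifies neither exclusion nor demotion to an associated protein. Switching the tag to the opposite end comes afterward, if still needed.

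Next I'll redo the pull-downs in each direction, with negative controls. The gels get roughly 1% of the input, 3–10% of the eluate to show capture, and all remaining eluate to reveal the partner.

A candidate goes on the order if it co-migrates repeatedly and co-precipitates specifically either way. One that only co-migrates stays provisional. One that still only co-precipitates at low detergent is recorded as associated.

Borderline candidates go into the knockout, where I'll ask whether their native band disappears or their level drops. Total protein can hold steady after a subunit leaves, so I'll pair denaturing blots with native ones. Immunodepleting the transporter is a reasonable but less tested alternative. Odd immunofluorescence won't disqualify anything, nor will a deletion that leaves the assembly's mobility unchanged.

A tightly held client might still fool me, and findings differ between laboratories. Before ordering, I'll put the known accessory subunit through the whole procedure to check that it passes.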